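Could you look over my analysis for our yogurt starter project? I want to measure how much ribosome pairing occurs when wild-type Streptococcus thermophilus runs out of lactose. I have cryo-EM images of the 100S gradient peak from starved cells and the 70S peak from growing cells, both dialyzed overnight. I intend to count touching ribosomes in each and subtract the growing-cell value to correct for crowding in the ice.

Skip that subtraction, because it could remove real dimers. Your organism has long-form hibernation promoting factor (HPF), and single ribosomes carrying an HPF dimer probably recruit partners after fractionation. Even growing-cell 70S material can therefore be rich in 100S particles.

Inspect both datasets for a repeated 30S–30S contact, and estimate crowding with ribosomes from an hpf deletion strain at matched concentration. Grid counts may not reflect pairing in cells. This behavior is not established across species, so rerun your dialyzed 70S sample on a gradient and look for a 100S peak.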